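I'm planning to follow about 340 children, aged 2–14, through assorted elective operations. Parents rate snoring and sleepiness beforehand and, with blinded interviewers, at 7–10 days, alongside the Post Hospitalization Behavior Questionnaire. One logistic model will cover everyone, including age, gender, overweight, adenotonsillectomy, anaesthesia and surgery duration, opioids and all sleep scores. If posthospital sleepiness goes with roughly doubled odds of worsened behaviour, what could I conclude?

The first thing I'd consider is the mix of operations. Children having adenotonsillectomy may be both sleepier and more distressed, which could link the two in a crude comparison. However, your model includes adenotonsillectomy, along with opioids and duration, so that difference between groups is already accounted for. To generate doubled odds, the remaining differences between operations would need strong links to both sleepiness and behaviour. Some residual effect of painful recovery is plausible, but pooling itself is unlikely to explain the result. Refitting without the adenotonsillectomy children would be a simple check.

I'd also consider that the same parent rates both things at the same interview. The behaviour questionnaire includes sleep and apathy items, so a tired child can score on both measures, and blinding the interviewer doesn't prevent that. This could enlarge the association, although the questionnaire also covers separation anxiety, eating and aggression, which overlap much less. Rescoring without the sleep and apathy items would show how much it contributes.

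Provided the confidence interval excludes one, you could conclude that parent-reported sleepiness at 7–10 days is associated with roughly doubled odds of worsened behaviour, after adjustment for adenotonsillectomy, preoperative sleep scores and your other covariates. State the score increment or cutoff, and remember that doubled odds means less than doubled risk for a common outcome. Because both are measured together, this shows that they accompany each other during recovery, without establishing that sleepiness precedes or causes the behaviour change.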